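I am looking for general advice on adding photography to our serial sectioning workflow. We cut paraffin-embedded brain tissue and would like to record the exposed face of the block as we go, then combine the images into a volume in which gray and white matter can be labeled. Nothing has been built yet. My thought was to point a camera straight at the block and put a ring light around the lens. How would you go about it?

The detail that matters is the paraffin, which is translucent. With your ring light, each picture would mix the cut surface with tissue you have yet to reach.

Use a wide, uniform source instead, opposite the camera, with both about 57° from the face's normal. Add a polarizer that transmits s-polarized light. This is Brewster's geometry, and it is only your starting point, because it shows the surface with poor tissue contrast and prominent knife scoring.

On a face containing both tissue types, elevate the source by a few degrees and angle it down at the wax, leaving the camera and polarizer fixed. Step through several positions, and settle where the anatomy is strongest while underlying tissue remains essentially invisible. Deal with the remaining scoring in software, since eliminating it with the lamp brings the depth problem back.

Lock the source before defining labels, as the brighter tissue can become the darker one. The benefit has not been quantified, so verify your borders against stained sections and look for streaking through the depth of the volume.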